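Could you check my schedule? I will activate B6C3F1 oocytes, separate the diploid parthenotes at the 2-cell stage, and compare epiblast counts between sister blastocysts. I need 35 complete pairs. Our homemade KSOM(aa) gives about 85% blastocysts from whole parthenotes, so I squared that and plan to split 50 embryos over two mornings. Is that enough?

Squaring that rate could grossly overstate your yield. Split parthenotes can largely fail in KSOM(aa) that supports both whole parthenotes and split fertilized embryos, so neither predicts your result. Start with SAGE 1-Step, a commercial single-step human IVF medium, and pilot it against another, such as G-TL, using about 25 split parthenotes each from shared activations. At 72 hours, score the fraction of pairs giving two blastocysts. Divide 35 by the chosen medium's lower confidence bound, then allow for handling losses. The evidence comes from one laboratory, so trust your own pilot.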